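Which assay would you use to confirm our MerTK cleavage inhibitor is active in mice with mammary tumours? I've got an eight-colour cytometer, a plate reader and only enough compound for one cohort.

I'd use a plasma ELISA for soluble MerTK as the primary assay. It measures the cleavage product directly and needs little blood, so you can get baseline and on-treatment values from the same cohort. Back it up with surface MerTK on tumour macrophages at the endpoint, because plasma alone cannot show activity in the tumour.

Before using any compound in mice, run plasma from untreated tumour-bearing animals through a mouse Mer ELISA, such as the R&D Systems DuoSet, to find the linear dilution range. Spike in the inhibitor to check for interference. This matters especially if it binds MerTK, as an antibody could mask the fragment or slow its clearance.

Randomise six to eight mice per arm to vehicle or inhibitor, matched for tumour size. Collect about 30 to 50 µL of blood at baseline, a few hours after dosing and at trough, within your bleeding limits. Dose for several days so that existing soluble receptor can clear, and finish a few hours after the last dose, before tumour sizes diverge. Run each mouse's samples on one plate.

For flow, use viability dye, CD45, CD11b, Ly6G, Ly6C, F4/80, CD64 and MerTK, with Fc block and a MerTK fluorescence-minus-one control. Put MerTK on PE or APC, since macrophages are autofluorescent, and compare median intensity. Keep the collagenase digest to about 30 minutes, avoid dispase, and check on spare tissue that it preserves staining. Including a metalloprotease inhibitor in both arms limits shedding during preparation.

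Lower soluble MerTK with higher surface MerTK is convincing evidence of activity, although the soluble signal can fall without much surface change. Freeze a piece of each tumour so you can blot for full-length and cleaved receptor if they disagree.

If baseline plasma levels prove too low, challenge the system instead. Stimulate freshly collected peritoneal macrophages from dosed mice with 50 to 100 nM PMA for an hour and measure MerTK release, remembering that a reversible inhibitor may wash out.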